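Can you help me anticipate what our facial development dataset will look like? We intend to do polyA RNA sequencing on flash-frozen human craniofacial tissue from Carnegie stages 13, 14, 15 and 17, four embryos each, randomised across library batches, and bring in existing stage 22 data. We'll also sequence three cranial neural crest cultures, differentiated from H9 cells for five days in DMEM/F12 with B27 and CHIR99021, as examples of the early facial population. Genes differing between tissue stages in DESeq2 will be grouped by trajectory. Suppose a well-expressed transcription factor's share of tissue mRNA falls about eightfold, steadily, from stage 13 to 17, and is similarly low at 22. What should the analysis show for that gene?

The gene should come out as clearly differentially expressed and fall into a cluster that starts high, declines through stage 17 and stays low at stage 22. Expect a log2 fold change of about −3 for stage 17 against stage 13, with a very small adjusted p-value, and a similar value for stage 22 against stage 13.

A well-expressed gene has little counting noise, and an eightfold change is far larger than the usual variation among embryos, so four per stage should be ample. Randomising the libraries keeps batch from mimicking the decline. Neighbouring stages will differ by roughly twofold on average, so some of those individual comparisons may miss significance. Stage 17 against 22 should show little change, although any small offset there could reflect the separate origin of those data.

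The cultured neural crest cells may well differ from early facial tissue, which also contains ectoderm, mesoderm and vessels. That would matter if they served as the baseline for selecting genes, but your comparisons are between tissue stages. Whether this factor is high or low in the cultures, it cannot alter the decline measured in the embryos.

On a plot of normalised counts, with stage 13 set to 100, you should see intermediate, successively lower values at stages 14 and 15, then roughly 12 at both 17 and 22, alongside other genes most abundant early in facial development.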